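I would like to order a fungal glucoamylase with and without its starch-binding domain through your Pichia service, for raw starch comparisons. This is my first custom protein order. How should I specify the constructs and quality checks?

Order two matched, secreted constructs, with the same strain, vector and purification. I'd specify the following:

1. Supply the accession and exact residue ranges, replacing the native signal peptide and any propeptide with the vector's secretion leader.

2. Choose the cut from a structure or AlphaFold model. For an Aspergillus-type enzyme, remove the C-terminal binding domain but keep the first part of the glycosylated linker, which supports stability and secretion. Rhizopus-type enzymes carry the domain at the N-terminus.

3. Put a His tag at the same end of both, preferably away from the binding domain.

4. Request a small expression trial, then about 5 to 10 mg each at 95% purity, using affinity purification and gel filtration. A second truncation boundary is useful insurance.

5. Ask for SDS-PAGE before and after Endo H, mass spectrometric identification and the gel filtration traces. Check especially for linker clipping, which contaminates full-length with core enzyme.

6. Request concentrations from each protein's own extinction coefficient, activity on maltose or soluble starch, and frozen aliquots without sugar stabilisers, which can interfere with assays.

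Confirm which checks the quote includes and what happens if expression fails. When the proteins arrive, compare them at equal molarity. Expect similar activity on maltose, with full-length clearly ahead on raw starch, and assay at about 37 °C to keep the granules intact.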